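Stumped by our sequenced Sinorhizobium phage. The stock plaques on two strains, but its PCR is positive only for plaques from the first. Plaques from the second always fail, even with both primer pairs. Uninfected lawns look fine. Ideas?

My best bet is that a different phage is making the plaques on strain two. In order of likelihood:

1. Your stock is mixed, with a co-isolated phage or a prophage from the propagation host. Purify three times on strain one and regrow, changing hosts if its uninfected culture supernatant plaques on strain two. A second phage can survive repeated purification, so sequence the new stock and retest it on both strains.
2. Strain two inhibits the PCR, perhaps through exopolysaccharide. Use boiled plaque eluate diluted 1:100, or purified DNA.
3. Infection induces a resident prophage in strain two, which clean lawns don't exclude. Sequencing would reveal this.

First, spike a failing sample with a little positive template. No band means inhibition, while a band means your target really is missing. In that case, purify a plaque on strain two, sequence it, and compare it with both hosts and any other contigs in a de novo assembly of your original reads. Until this is settled, leave strain two out of your sequenced phage's host range.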